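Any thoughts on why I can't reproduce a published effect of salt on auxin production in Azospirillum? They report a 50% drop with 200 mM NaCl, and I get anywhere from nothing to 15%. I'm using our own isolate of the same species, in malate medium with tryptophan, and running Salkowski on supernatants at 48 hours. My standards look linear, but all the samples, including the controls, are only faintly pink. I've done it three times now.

My best bet is that your cultures make too little auxin for you to see a drop. When everything is faintly pink, background can account for much of the reading and hide a real 50% change. Compare your controls with incubated, uninoculated medium and 1 to 20 µg/mL IAA standards made in that medium, with and without salt. Below roughly 5 µg/mL, Salkowski will struggle. Also spike a supernatant with 10 µg/mL IAA: good recovery points to low production, while poor recovery suggests interference, such as nitrite if your medium contains nitrate.

If production is low, sample at 24, 48, 72 and 96 hours, since Azospirillum accumulates IAA mainly in stationary phase. Match the paper's nitrogen source, aeration and tryptophan (commonly 100 to 500 µg/mL), adding it freshly filter-sterilized, and keep cultures dark. Develop the color for 30 minutes in the dark and read at 530 nm. Record OD too, because their drop could partly reflect poorer growth if they reported IAA per mL.

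The other strong possibility is your isolate, as both auxin output and salt tolerance vary widely within a species. Running their strain alongside yours is the decisive test. If theirs responds and yours doesn't despite a good signal, you have a real strain difference. If both stay faint, extract acidified supernatants with ethyl acetate and measure IAA by HPLC.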